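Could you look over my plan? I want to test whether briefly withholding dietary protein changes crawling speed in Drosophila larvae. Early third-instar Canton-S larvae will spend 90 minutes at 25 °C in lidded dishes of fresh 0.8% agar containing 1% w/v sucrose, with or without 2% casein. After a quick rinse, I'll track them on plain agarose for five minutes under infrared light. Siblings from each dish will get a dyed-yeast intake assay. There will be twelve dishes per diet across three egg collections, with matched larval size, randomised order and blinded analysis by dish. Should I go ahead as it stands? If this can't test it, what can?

The first thing your comparison depends on is whether 90 minutes makes the two groups nutritionally different. Early third instars feed almost continuously, pass food through the gut quickly and are growing fast, so amino acid sensing can respond on that timescale. Soft 0.8% agar is easy for them to eat, and both groups have sucrose, so neither is simply starving. The effect could be small, but brief withdrawal is what you set out to test.

I also considered what casein stands in for. It is a milk protein, low in cysteine, and lacks most of the sterols, vitamins and odours of yeast. That would matter for rearing over several days. Here both groups leave their usual food together, and their stores should easily cover the micronutrients for an hour and a half. Residual lactose in purified casein is negligible beside your sucrose. Casein does add calories, but losing those is part of withholding protein, and you aren't claiming a mechanism independent of energy. The sibling yeast assay will give you a separate indication of whether appetite shifted, which is especially useful if speed doesn't.

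Could the dishes alter crawling physically? Casein changes the texture of agar and might cling to the cuticle, but you rinse the larvae and track everyone on the same plain surface. Fresh, lidded dishes make unequal drying unlikely, and any arousal from rinsing is shared. The one practical wrinkle is that plain casein dissolves poorly in water and can settle in molten agar, leaving less at the surface where larvae start feeding.

Finally, speed varies with body size and between cohorts, but size matching, three collections and twelve dishes per diet deal with that sensibly, and the dish is the right unit of analysis.

Go ahead as planned, just keeping the casein evenly dispersed as you pour. I'm fairly confident this will give you a fair test of whether short protein withdrawal changes crawling speed.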